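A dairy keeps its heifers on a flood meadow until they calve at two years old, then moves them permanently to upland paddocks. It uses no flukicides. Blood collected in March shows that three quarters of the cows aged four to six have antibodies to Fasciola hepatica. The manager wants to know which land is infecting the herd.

A cow's fluke burden equals the survivors from her heifer years plus the survivors of anything acquired since. The first term shrinks greatly within two years, but without treatment it need not reach zero. Because a few flukes can sustain antibodies, either term can make many cows positive. Positive counts therefore cannot isolate the second.

If the second term is zero, burdens fall with age, so we expect modest, declining antibodies and few eggs. If it is substantial, losses are replaced, so we expect sustained high antibodies, strong coproantigen and several shedders. Hence we sample second-season heifers, first-lactation cows and the oldest cows before turnout, plot numerical ELISA values against age, and test the cows' faeces.

Antibodies reflect burden imperfectly, and field evidence is thin, so we also need animals whose first term is effectively zero. We follow seronegative cows on the upland, repeating serology at housing and faecal tests in winter. With dry-period and other exposures excluded, seroconversion places transmission there. Its absence indicates low risk that season.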